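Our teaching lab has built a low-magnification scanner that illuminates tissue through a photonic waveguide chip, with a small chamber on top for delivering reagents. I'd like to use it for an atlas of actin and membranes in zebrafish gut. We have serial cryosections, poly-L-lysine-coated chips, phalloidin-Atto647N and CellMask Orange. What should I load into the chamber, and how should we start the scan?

Most people would load both dyes, then blame sticky Atto647N for the resulting bright specks. Those come from combining phalloidin with CellMask on the waveguide, and they occur with Atto565 too. Blocking and reversing the order are unproven fixes.

Place alternate sections on separate chips, giving each just one stain through its own chamber and tubing. Begin membrane scans only after guided light has bleached the chip-bound CellMask to a steady background. The evidence is limited, so inspect an empty area of each actin chip for specks before assembling the atlas.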